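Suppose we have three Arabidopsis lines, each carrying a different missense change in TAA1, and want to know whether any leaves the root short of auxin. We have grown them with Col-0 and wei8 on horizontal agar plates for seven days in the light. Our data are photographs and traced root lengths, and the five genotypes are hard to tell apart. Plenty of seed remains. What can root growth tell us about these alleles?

Begin with what produces a root measurement. It reflects both the genotype and the conditions in which that genotype grew. Related enzymes share TAA1's job, and in some conditions the remaining auxin production supports nearly normal growth. Since our known deficient line resembles Col-0, resemblance to Col-0 cannot clear any allele.

We therefore need conditions in which wei8 fails. On horizontal plates, three dark days alone or seven light days alone leave its length roughly normal, whereas three dark days followed by four light days shorten it. On vertical plates, that sequence causes strong gravitropic defects and meristem degeneration, which are usually associated with wei8 tar2. Raising auxin production genetically gives partial rescue, tying the damage to auxin shortage, although the reason for the amplification is unknown.

The procedure follows from this.

1. Because comparisons need a shared environment, sow all five genotypes in a row on each replicate plate of MS, 1% sucrose and about 1% agar.
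2. Because seedlings should be the same age, chill the seed at 4°C for three days and trigger germination with two hours of light.
3. Because orientation and lighting act together, hold the plates vertical at about 22°C through three days of darkness and four of continuous light. This step matters most.
4. Because a wandering root gains length without equal depth, photograph the undisturbed seedlings and calculate D/L, where D is the base-to-tip drop and L is root length. Perfect downward growth gives one. Report L too.
5. Because length cannot show tissue organization, take confocal images of propidium iodide-stained tips, scoring meristem size and the proportion degenerated.

The argument holds only if wei8 now differs clearly from healthy Col-0. Its support is largely one laboratory's images, so check this locally and compare orientations and schedules if needed. Verify abnormal alleles by rescue or auxin measurement, and state the growth conditions with the results.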